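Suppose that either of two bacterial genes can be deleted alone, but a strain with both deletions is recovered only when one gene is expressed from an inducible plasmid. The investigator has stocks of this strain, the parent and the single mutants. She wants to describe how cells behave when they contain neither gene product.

**Why is switching off the promoter a poor first choice?**

Residual expression, antibiotic and plasmid burden can all distort the phenotype, and the finished mutant may live without the plasmid.

**How can she find out whether it does?**

She can grow it for several days without antibiotic or inducer, isolate sensitive colonies, and establish by PCR that both genes and the plasmid are gone.

**Are several matching clones sufficient proof?**

No, because all could share an earlier suppressor. She should sequence parental, uncured and cured genomes, test additional mutations for effects on growth and phenotype, and then assay the verified null without antibiotic or inducer.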